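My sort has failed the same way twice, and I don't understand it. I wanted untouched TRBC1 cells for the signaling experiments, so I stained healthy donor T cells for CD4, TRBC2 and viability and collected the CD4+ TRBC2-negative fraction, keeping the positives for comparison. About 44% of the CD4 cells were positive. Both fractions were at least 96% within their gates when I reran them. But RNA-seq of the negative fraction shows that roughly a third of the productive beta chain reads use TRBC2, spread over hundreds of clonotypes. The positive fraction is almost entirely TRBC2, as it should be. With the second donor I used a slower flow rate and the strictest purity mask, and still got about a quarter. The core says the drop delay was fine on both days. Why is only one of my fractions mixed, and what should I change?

My best bet is that your stain is missing some TRBC2 cells. Weak staining gives a clean positive fraction but leaves dim cells among the negatives, and neither reanalysis nor a stricter mask can detect that. Your numbers fit: 44% plus a third of the remaining 56% is about 63%, a normal TRBC2 frequency.

Some TRBC2 clones, including SAM.2, can undercount this way, though performance varies between labs. To check yours, stain a spare aliquot of the negative fraction for TRBC1 (JOVI-1) and CD3, or add both after your usual stain on unsorted cells. A sizable CD3+ population negative for both TRBC1 and TRBC2 points to the stain.

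For the next sort, I would make these changes:

1. Choose a TRBC2 clone that gives two distinct clusters against TRBC1, with only a few percent of CD4 T cells double negative. Titrate it at your actual sort cell concentration, since an amount that works for a million cells may fall short in a bulk stain. Use a bright fluorochrome such as PE.

2. Stain for about 30 minutes at 4°C, keep the sample chilled and sort in short batches to limit antibody dissociation and internalization. Avoid prior CD3 selection or activation, which can block or lower surface TCR, and rest thawed cells first.

3. Collect only the lowest part of the negative peak, leaving a generous gap below the positives. Use a pilot tube stained for both TRBC1 and TRBC2 to see where the true TRBC1 cells sit.

4. Judge purity by TRBC1 staining of a sacrificed aliquot, aiming for at least 95%. Your experimental cells stay untouched.

If the negative fraction is already almost all TRBC1+, check the read assignment, because the two constant regions are very similar. TRBJ2 rearrangements support real TRBC2 usage, whereas TRBC2 calls mostly paired with TRBJ1 suggest misassignment.

If negative selection never comes clean, sort TRBC1+ cells directly and rest them, with an antibody-exposed control because JOVI-1 can stimulate. Your current TRBC2 fraction is also antibody-bound, so a TRBC1-depleted fraction would be a fairer signaling comparison.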